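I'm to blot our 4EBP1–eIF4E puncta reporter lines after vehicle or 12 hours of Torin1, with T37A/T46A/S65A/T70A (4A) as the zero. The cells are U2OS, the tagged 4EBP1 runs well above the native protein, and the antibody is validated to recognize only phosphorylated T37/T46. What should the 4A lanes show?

The obvious worry is signal from native 4EBP1, but the size difference separates that.

I am also treating a disabled thing as a true zero, when remnants often survive. People told to stop aiming in reaching experiments probably still aim a little, contaminating the measure of unconscious learning. Similarly, 4A can still gain puncta under Torin1, probably through other phosphosites. That varies between labs, and needs checking when 4A is an imaging control.

But a remnant matters only if the readout can see it. This antibody reports two threonines that 4A physically lacks, and alanine cannot be phosphorylated.

So I expect no phospho-signal at the fusion's position in either 4A lane, and a wild-type band that fades with Torin1. I'll run the usual blot with 4A as my zero.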